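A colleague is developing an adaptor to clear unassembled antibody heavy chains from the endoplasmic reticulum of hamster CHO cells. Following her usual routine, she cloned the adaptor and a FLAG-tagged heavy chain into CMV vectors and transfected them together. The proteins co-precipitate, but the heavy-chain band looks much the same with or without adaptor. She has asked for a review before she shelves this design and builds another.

The adaptor has not yet had a fair test. It only delivers heavy chain to the cell's own ubiquitination and extraction factors, and CMV may supply far more chain than they can process. A working adaptor would then bind well while removing only a small share. Adding more would not replace the limiting factors.

The essential change is to move the heavy chain to a weaker promoter, leaving the adaptor under CMV. SFFV U3 is a candidate, although its strength in CHO cells needs checking. She should then proceed in this order.

1. Titrate the heavy-chain plasmid, starting with 50 to 500 ng per well of a six-well plate and equalising total DNA with empty vector. Keep the lowest dose that quantifies reliably. Merely diluting the CMV construct can leave some cells overloaded.

2. Titrate the adaptor afterwards. An excess can destroy normally resistant proteins and conceal selectivity.

3. Express an unrelated FLAG-tagged control from the same vector as the heavy chain. Calculate the fraction remaining as (chain with adaptor / chain without) divided by (control with adaptor / control without).

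4. Compare that fraction across heavy-chain doses. If it drops as expression drops, the higher doses were hiding degradation, so work where it levels off. Include a known sensitive substrate before declaring the chain resistant.

5. Confirm turnover by pulse-chase, sampling the medium too so that secretion is not mistaken for destruction.

Her existing construct remains useful for co-precipitation because overload preserves complexes, but that binding does not establish degradation.

Support for the promoter change is qualitative and limited to one effector and substrate family in HeLa cells, with saturation inferred. Step 4 will show whether it matters here. If her CMV design passes that check, she can keep it.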